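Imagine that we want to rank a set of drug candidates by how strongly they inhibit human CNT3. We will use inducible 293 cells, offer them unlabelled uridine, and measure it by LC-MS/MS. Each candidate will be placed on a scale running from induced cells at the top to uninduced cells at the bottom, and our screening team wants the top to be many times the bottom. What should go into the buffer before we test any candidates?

Most people would add 5 µM dipyridamole to suppress background transport, but here it raises the bottom of our scale. Uninduced cells read almost four times higher, and induced cells only about twice as high. We would begin screening with half the fold range.

So give both cultures 50 nM nitrobenzylthioinosine, or NBMPR, together with 10 µM uridine for 10 minutes at 37 °C. Controls stay low, and induced divided by uninduced comes to just above twenty. No inhibitor is nearly as good. Build the screen on NBMPR, then rank your candidates.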